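Can the right supplement give the wrong answer? Worms unable to make certain lipids may still arrest when the missing fatty acid is mixed into their food. An equal dose of its methyl ester can let them develop, possibly because it crosses membranes more readily. Testing only the acid would dismiss a lipid that matters.

In general, a failed rescue says little until the rescuing compound is known to arrive.

**Exercise**

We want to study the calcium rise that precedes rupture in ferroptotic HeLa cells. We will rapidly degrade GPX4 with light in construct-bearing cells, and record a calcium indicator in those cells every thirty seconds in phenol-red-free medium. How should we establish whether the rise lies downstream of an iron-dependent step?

**Solution**

We must interrupt an internal process by adding something to the bath. If that compound stays outside, the process continues and seems not to need its target. The usual chelator, deferoxamine, is the counterpart of the free acid. It crosses membranes poorly, so a persisting calcium rise could be wrongly placed upstream of iron, or on a separate pathway.

With this trigger, deferoxamine can prevent neighbors from dying while failing to protect the triggered cells, probably because they use intracellular iron. Hours of preincubation need not help. The evidence across labs is inconsistent, so compare chelators in your own cultures.

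Our equivalent of the ester is a different molecule, membrane-permeable 2,2′-bipyridyl. Apply 100 µM about 30–60 minutes before illumination and throughout, against 0.1% DMSO. Check tolerance without the trigger, and confirm that GPX4 still degrades. Because bipyridyl binds other metals too, corroborate with 3–5 µM ferrostatin-1 added before light. Then ask whether bipyridyl suppresses both death and the calcium rise in triggered cells.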